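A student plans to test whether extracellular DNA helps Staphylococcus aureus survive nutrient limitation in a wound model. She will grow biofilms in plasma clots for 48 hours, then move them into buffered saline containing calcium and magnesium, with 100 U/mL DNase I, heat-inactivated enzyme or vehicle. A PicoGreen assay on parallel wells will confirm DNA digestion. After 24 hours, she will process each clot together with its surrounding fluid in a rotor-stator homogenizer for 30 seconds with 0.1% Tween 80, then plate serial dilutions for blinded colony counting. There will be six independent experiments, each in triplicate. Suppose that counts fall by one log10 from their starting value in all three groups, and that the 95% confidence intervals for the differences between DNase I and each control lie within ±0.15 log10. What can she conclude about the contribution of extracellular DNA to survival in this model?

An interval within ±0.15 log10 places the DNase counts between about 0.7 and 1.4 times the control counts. To turn that into a statement about survival, she needs each colony to stand for a similar number of living cells in all groups. Could the treatment itself change that number? Extracellular DNA helps staphylococci stick together, and a cluster yields one colony however many survivors it holds. Brief homogenization with Tween may leave small clusters intact in the controls while DNase has already loosened them in the treated wells. Splitting clusters of ten living cells into pairs would raise counts fivefold, enough to hide an extra 80 percent loss.

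Her controls do not address this. PicoGreen checks digestion, collecting the fluid prevents loss of released cells, and neither vehicle nor inactive enzyme would cause the same dispersal.

For now, she can say only that DNase left recoverable colony counts about the same. DNA may be dispensable, or dispersal may have concealed deaths. Before choosing between those readings, she should inspect the plated homogenates by microscopy and, if cluster sizes differ, recount after gently dispersing every group to the same degree.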